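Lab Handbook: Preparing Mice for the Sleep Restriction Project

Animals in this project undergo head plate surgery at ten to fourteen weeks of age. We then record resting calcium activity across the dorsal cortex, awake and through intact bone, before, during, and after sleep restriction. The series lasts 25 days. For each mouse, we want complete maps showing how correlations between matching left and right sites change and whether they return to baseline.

Each measurement needs two clear sites, so any blind patch counts twice. We therefore use UV-cured NOA61 under glass, because self-hardening superglue and dental acrylic often trap defects beyond repair.

1. Omit clearing agents. Urea/detergent windows generally degrade within weeks, and EDTA has no demonstrated benefit for seeing vessels.
2. Glue the plate to clean, dry skull and wait ten minutes, so wet glue cannot contaminate the window.
3. Start with a central bead of NOA61, add the coverslip, and fill from its perimeter. This keeps the layer even.
4. **Remove all bubbles before and after placing the glass, using magnification.** Curing makes anything left permanent.
5. Protect the eyes and illuminate only until solid, because curing releases heat. Confirm the timing on spare adhesive, starting from two to five minutes at 310–330 nm.
6. Cap before cementing to keep the glass clean.
7. Measure the obscured fraction after surgery and weekly, since reports from other groups are mixed. Exclude blocked pixels and their mirror sites, whose correlations are invalid.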